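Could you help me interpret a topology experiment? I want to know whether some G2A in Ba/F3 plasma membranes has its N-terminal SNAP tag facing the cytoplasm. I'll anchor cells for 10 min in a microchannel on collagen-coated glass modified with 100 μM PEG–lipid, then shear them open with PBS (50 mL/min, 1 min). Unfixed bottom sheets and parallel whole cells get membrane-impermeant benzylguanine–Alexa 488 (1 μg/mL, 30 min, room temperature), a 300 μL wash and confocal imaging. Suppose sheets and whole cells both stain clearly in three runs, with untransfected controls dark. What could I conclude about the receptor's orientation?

The inference depends on which membrane faces the dye can reach, so let's follow it. On whole cells, it stays outside and reacts with outward-facing SNAP, the orientation expected for a GPCR's N-terminus. Some labelled receptor may then be internalised, but its tag was still outside when it reacted.

Shearing removes the cell body and leaves the bottom membrane, cytoplasmic face up. Its normally oriented receptors remain, with their tags pointing towards the glass. Are those tags hidden? The sheet rests on hydrated PEG and collagen, with open edges and probably some tears, and nothing seals that space. The dye is only a nanometre or two across and needs to travel roughly 5 μm to the centre. That takes a fraction of a second in free solution, and even a thousandfold slowing would leave ample time within 30 minutes. Once there, it binds covalently and survives the wash. Confocal imaging, with axial resolution of hundreds of nanometres, then merges both faces into one signal.

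Free dye left by the small wash could also brighten the sheets, but your dark untransfected controls argue against that. They show that labelling requires SNAP without showing which side it is on.

You could conclude that some G2A has an extracellular N-terminus, provided the whole cells are intact. You couldn't conclude that any faces the cytoplasm, because ordinary receptors labelled from underneath would give the same result, and that is the likeliest explanation. To test for an inverted population, block intact cells with a nonfluorescent, impermeant SNAP substrate, confirm that surface staining is abolished, wash, and promptly shear and label in the cold. Run a known outward-facing SNAP protein and an inner-leaflet SNAP alongside. Signal that survives the block would be worth confirming with anti-SNAP beads too large to get beneath the sheet.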